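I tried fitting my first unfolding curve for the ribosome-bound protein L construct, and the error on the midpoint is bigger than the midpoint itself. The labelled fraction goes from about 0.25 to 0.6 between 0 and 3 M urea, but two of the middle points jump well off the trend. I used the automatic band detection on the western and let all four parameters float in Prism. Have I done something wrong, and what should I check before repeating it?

Probably nothing serious. Most likely your data don't reach both plateaus, so Prism can trade the midpoint against the top, bottom and slope almost freely. Two stray points make that much worse.

Start with the blot you have. Automatic detection often draws different boundaries between lanes, so requantify with fixed-size boxes and local background on an unsaturated exposure, calculating labelled/(labelled + unlabelled) within each lane. Position the boxes lane by lane, because peptidyl-tRNA can run faster after incubation at intermediate urea concentrations and be missed or misassigned. If the bands are ambiguous, run the series without label to locate them. Look for bubbles or smears at the two odd points, and exclude them only for a visible fault. If they still stray, suspect pipetting or labelling time.

Then refit with the plateaus fixed from controls, ideally an unfolded mutant for the top and a stably folded construct for the bottom. Don't assume 0 and 1, since labelling is rarely complete. You can also fix the slope using the isolated protein's m-value, provided you state that assumption. If the curve is still rising at 3 M and you have no upper control, the midpoint isn't determined yet.

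For the repeat, use 10 to 12 concentrations in three independent series, with fresh urea, identical labelling and quench times, and the unfolded control alongside. Going much above 3 M risks dissociating the ribosomes, so check that they still sediment as 70S. If the transition lies too high, a mildly destabilising mutation can bring it into range.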